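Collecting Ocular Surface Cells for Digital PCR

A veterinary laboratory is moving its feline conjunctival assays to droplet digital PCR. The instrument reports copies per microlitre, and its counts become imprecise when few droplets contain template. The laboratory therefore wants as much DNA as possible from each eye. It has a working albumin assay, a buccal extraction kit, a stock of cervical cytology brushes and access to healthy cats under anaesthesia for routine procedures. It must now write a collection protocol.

Begin with a small, soft flocked swab. On healthy feline conjunctiva, expect roughly five times as much host DNA as a cervical brush recovers, even when the cat is motionless.

The brush looks more productive because it scrapes harder, but detachment is only one stage. A device must also reach the mucosa, retain the cells and release them during extraction. The swab probably gains through its fit and its dense fibres. Digital counting cannot restore DNA that never entered the extract.

Confirm the choice as follows.

1. Plan on about 8 × (SD/difference)² + 2 cats for 80% power, where SD is the standard deviation of the paired log₂ ratios. Assuming an SD of 2, detecting a twofold change, or one log₂ unit, takes 34 cats.
2. Exclude cats with inflamed eyes, since inflammatory cells add DNA, and cats positive for the target infection. Recruit spares.
3. Use both devices on every cat, randomising which eye receives which.
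4. Follow your intended workflow for both, such as dry storage at −20 °C and extraction into 50 µL.
5. Measure albumin, a single-copy gene, in duplicate. Check for inhibition by confirming that tenfold dilution gives about a tenth of the concentration with each device.
6. Calculate d = log₂(swab concentration/brush concentration) for each cat. Check these values for normality and test their mean against zero, which is a paired t-test.
7. Raise 2 to the mean d to obtain the yield ratio, and do likewise for its confidence limits. Judge by this ratio, because raw concentrations can overlap despite a consistent advantage.

Support for the swab rests on a narrow range of devices and extraction conditions, and the advantage may change with smaller brushes or inflamed eyes. Any claim about diagnostic sensitivity requires testing in infected cats.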